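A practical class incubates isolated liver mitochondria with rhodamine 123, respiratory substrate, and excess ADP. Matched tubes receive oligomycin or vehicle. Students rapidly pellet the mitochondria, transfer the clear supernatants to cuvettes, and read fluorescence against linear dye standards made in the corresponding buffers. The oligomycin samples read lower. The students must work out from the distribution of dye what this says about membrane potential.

Read the lower fluorescence as greater dye uptake, and therefore hyperpolarization, in the ordinary way. The reasoning starts with the sources of light.

When mitochondria are in view, F = F_mitochondria + F_surroundings. Quench-mode recordings of whole cells treat the first term as fixed. They can fail when oligomycin dims that term, because the loss is wrongly assigned to surrounding dye. Here the cuvette contains only supernatant, so F_mitochondria is zero and mitochondrial brightness cannot affect the reading.

After blank subtraction, F = kC, where k is the slope of the standards and C is the external dye concentration. For a total amount of dye N in an incubation volume V, conservation gives:

Uptake = N − VC = N − VF/k.

A smaller F thus means more dye in the pellet and less outside. At equilibrium, a singly charged cation obeys:

|Δψ| ≈ 60 mV × log₁₀(C_free,matrix / C).

With equal amounts of mitochondria and comparable matrix volume and binding, that ratio has increased, so the potential has grown. Absolute millivolts would additionally require values for that volume and binding.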